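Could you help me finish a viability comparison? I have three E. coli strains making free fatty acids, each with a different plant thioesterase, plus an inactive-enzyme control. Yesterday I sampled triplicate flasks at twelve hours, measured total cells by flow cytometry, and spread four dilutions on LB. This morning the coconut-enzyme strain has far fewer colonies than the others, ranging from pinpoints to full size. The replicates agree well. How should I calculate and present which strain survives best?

Keep all those plates, including the sparse ones, and hold off on ranking. Cells stressed by fatty acid production can take around five days to show up as colonies, and the lag varies between closely related strains. Your coconut strain might finish first or remain last. Agreement among replicates cannot settle this, because they share the same lag.

Mark today's colonies, wrap the plates against drying, and move them to room temperature with some uninoculated plates as contamination checks. Mark additions every day. Allow at least five days, and finish only once each strain has had two successive days with none. That duration is only loosely established, so let your counts decide.

Then choose plates with about 30–300 colonies and calculate CFU/mL as colonies / (mL spread × fractional dilution). Divide by yesterday's total cells/mL to obtain the culturable fraction, which should approach one for your control. Rank the strains on that fraction, and give days to plateau in a separate column so that readers can distinguish survival from speed of recovery.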